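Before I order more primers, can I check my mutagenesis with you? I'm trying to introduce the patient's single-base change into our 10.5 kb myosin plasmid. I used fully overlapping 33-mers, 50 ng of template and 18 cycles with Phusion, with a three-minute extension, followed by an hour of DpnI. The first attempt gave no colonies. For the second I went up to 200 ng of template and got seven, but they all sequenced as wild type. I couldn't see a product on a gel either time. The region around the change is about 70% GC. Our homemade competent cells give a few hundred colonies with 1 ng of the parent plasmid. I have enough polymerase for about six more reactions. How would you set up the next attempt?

I'd redesign the primers and get better competent cells. The PCR is most likely failing, and your seven colonies were parental plasmid that survived DpnI. Fully overlapping primers tend to anneal to each other and give only linear amplification, while 70% GC and a short extension make matters worse. Your cells, at a few hundred thousand colonies per microgram if you plated everything, could also miss a successful reaction.

Order back-to-back, nonoverlapping primers of about 25 bases, with the change in the middle of one. These amplify exponentially, so you should see a band. In 50 µl, use 5 ng template, 0.5 µM each primer, 200 µM dNTPs, 1 unit of Phusion, GC buffer and 3% DMSO. Start at 98°C for one minute, then run 25 cycles of 98°C for 10 seconds, annealing for 20 seconds and 72°C for six minutes, finishing with ten minutes at 72°C.

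Spend two reactions first, one at the Phusion calculator's annealing temperature and one about 4°C lower, and run 5 µl of each on a gel. If neither gives a 10.5 kb band, spend two more with 1 M betaine replacing the DMSO.

Once you have a band, digest with DpnI for two hours, clean up, phosphorylate with T4 PNK in ligase buffer, and ligate about 50 ng. This design needs both steps, though ordering phosphorylated primers lets you skip the kinase. Transform commercial cells rated at 10⁸ per microgram or better. Carry a mix without polymerase through the same steps, which shows your parental background without using any Phusion.

Sequence three or four colonies, checking the junction for missing bases, then get whole-plasmid sequencing on the winner. If the plasmid still won't amplify, order a synthetic fragment carrying the change between two unique restriction sites and swap it in, which avoids long PCR altogether.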